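Cloning is meant to give you faithful copies of a DNA construct. But put a bacterial antiviral defence system into a standard cloning strain, and you may recover only broken versions, possibly because intact ones harm their host.

Counting integrated HIV reporters in T cells should tell you how many got in. Wait a week, though, and the count falls, probably because cells expressing viral genes are outgrown. In both cases, growth seems to edit the sample before we examine it.

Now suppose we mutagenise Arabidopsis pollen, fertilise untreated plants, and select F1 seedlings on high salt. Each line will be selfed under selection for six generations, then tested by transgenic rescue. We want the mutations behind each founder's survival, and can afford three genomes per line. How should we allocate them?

Again, reproduction comes before measurement, and can remove costly material. Our counterpart to the intact construct or active virus would be an embryo-lethal allele. A founder might survive because two recessive defects, each heterozygous, weaken one pathway. Selfing can fix the one that suffices alone and discard its lethal partner. Three late replicates could then agree on an incomplete answer.

That history has been inferred in worms, so in plants we should check for it. Save founder tissue and its first seed. Spend one genome on the parent, one on the founder, and one on the late line. Keep heterozygous calls, even if the line breeds true and one gene rescues it. Then test vanished candidates by comparing double and single heterozygotes at the original salt concentration.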